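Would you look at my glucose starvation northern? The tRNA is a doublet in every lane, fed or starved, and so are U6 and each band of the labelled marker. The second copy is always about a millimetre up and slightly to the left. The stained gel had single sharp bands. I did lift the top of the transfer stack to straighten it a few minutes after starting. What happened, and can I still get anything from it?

The membrane almost certainly slipped against the gel when you straightened the stack, so you printed the same gel twice. Small RNAs start transferring within minutes, leaving one image before the move and another after it. The doubled marker, identical offset and single bands on the stained gel all point to this, so the doublet isn't a second tRNA species.

You can still use the blot for size and approximate abundance. Read sizes against the matching copy of the marker. To quantify, draw one box around both copies of each band, subtract local background and normalize to U6 measured the same way, using an unsaturated exposure. Check that the sideways shift doesn't carry signal into the next lane's box. Avoid measuring just one copy, because tRNA and U6 may have split differently between the two prints.

What you can't trust is anything close to the main band, such as a slightly trimmed or extended form. Well-separated tRNA halves should still be readable, though they'll be doubled too. Reprobing won't remove the second image, so rerun leftover RNA if you need fine resolution or a figure.

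Next time, align everything and roll out bubbles before starting, then leave the stack alone even if it looks crooked. If it needs steadying, support it from the sides without lifting it.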